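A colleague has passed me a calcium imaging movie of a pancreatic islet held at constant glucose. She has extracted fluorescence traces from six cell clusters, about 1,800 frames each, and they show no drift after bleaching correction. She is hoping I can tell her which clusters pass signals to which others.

Calcium release needn't respond proportionally, which makes Granger causality or partial directed coherence risky alone. With only a few nonlinear couplings, these linear tools can connect clusters all across the islet spuriously, and the links can still beat phase-randomised surrogates. I'll cross-check using a nonlinear measure, partial mutual information on mixed embedding (PMIME). A much fuller, conflicting linear map would lose my confidence altogether. Still, if clusters communicate only at certain frequencies, PMIME might be the one failing. Published experience is uneven, so synthetic traces with known links will be my check on both.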